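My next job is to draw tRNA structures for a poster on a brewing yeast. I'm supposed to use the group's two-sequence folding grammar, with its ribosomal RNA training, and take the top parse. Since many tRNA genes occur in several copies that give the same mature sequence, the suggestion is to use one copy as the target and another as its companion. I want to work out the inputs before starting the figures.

Two gene copies with the same sequence amount to one tRNA aligned to itself. With this grammar, that gives me extra false pairs. Recovery of true pairs stays about where single-sequence folding puts it, while the fraction of drawn pairs that are correct falls by around 10 percentage points. A homolog at 55–80% identity should instead lift both measures by about 20 points over folding alone. I'll search other species for partners in that range, and use the single-sequence grammar for any tRNA that has only identical copies available.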